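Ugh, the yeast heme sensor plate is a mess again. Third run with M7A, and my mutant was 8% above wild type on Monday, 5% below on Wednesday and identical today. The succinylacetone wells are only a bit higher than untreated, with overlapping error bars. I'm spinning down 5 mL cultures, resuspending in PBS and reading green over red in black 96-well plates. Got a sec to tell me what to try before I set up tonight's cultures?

Make tonight a test of the sensor's range, because until succinylacetone separates clearly from untreated, those mutant differences are just noise. My best bet is that M7A is nearly empty in your strain, leaving little room for the ratio to rise. That is common in strains with functional HAP1, such as W303, which keep labile heme low. In BY4741 and other S288C derivatives with defective HAP1, M7A should have room to respond, so there I'd first suspect background swamping the green signal, followed by weak depletion or uneven cultures.

Set up three transformants each of wild type and mutant, with and without 500 µM fresh succinylacetone from inoculation, plus empty vector cells under both conditions. Add the tighter-binding HS1 if you have it transformed, or start that transformation tonight if your strain has functional HAP1. Use selective medium and inoculate at two or three dilutions so you can harvest everything at an OD600 of 0.5 to 1 after 14 to 16 hours. The treated cultures will need a heavier inoculum.

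Tomorrow, wash once in PBS, since leftover medium fluoresces green, and resuspend to a matched OD of about 5. Load 200 µL in triplicate, shake and read promptly at fixed gain, using about 488/510 nm for green and 588/620 nm for red, or wider spacing if your bandwidths need it. Subtract the empty vector signal from each channel before dividing. Also saturate an aliquot with 100 µg/mL digitonin, 1 mM ascorbate and 50 µM hemin for 30 minutes at 30 °C, then wash well, as free hemin absorbs light.

Look at the raw counts first, including today's if you ran blanks. If green is less than about three times background, use a stronger promoter or a flow cytometer. If signal is good and hemin drops the ratio severalfold while succinylacetone barely raises it, M7A is probably empty and you should switch to HS1. Just confirm that the inhibitor worked, through slower growth or, better, a total heme assay. If hemin does nothing either, check the filters and plasmid.

Once the controls separate, compare strains as percent bound using each day's limits. If they still match with the sensor in midrange, your mutant probably has little effect on that pool.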